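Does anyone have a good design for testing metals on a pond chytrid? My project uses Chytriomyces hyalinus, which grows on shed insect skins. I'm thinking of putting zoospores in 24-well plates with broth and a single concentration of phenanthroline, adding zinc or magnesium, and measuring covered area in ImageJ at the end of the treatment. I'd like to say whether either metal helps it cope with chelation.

Make two changes: use several chelator doses, and measure again after returning the cultures to plain medium.

In broth, Batrachochytrium salamandrivorans shows no detectable rescue by either metal during five days in 20 µM phenanthroline. Four days after the chelator is removed, however, cultures that had metal have partly recovered and outgrown those without it. Your design would miss that. The effect is known from one strain and is absent in B. dendrobatidis at 20 and 100 µM, so treat these conditions as starting points to check in your species.

1. Lay out solvent-only, metal-only, chelator-only and combined wells, replicated across independent harvests. Add 100 µM ZnCl₂ or 20 mM MgCl₂ at seeding. Higher zinc doses precipitate or impair growth in the original system, and calcium is not a dependable replacement.
2. Start with 4, 20 and 100 µM phenanthroline for five days. B. salamandrivorans recovers unaided from the first and fails to recover by day 9 from the last, even with metal, so one badly placed dose can hide the benefit. Duration matters too: after only 24 hours, it resumes development unaided even from 25–50 µM.
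3. Photograph on day 5. Replace the liquid in every well with 1 mL of plain medium, handling them all alike, including those without growth. Photograph again to make sure you kept the spores.
4. Photograph on day 9 with the same settings. That schedule is workable but not known to be best. Check that ImageJ is measuring developing sporangia and not precipitate.
5. Compare combined with chelator-only wells on both days. You can use a beta mixed model accounting for harvest, corrected for multiple comparisons.

If metal wells lead only on day 9, report improved recovery. If both groups regrow equally, repeat with more chelator, and if neither does, use less. Your species may have no informative dose, so if a gap still fails to appear, report no detectable benefit under the conditions tested.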